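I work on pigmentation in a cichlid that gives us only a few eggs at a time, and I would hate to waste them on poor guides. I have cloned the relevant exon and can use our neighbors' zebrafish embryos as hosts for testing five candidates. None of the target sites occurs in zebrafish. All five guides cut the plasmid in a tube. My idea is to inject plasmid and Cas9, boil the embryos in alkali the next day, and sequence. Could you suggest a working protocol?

Replace the alkaline boil with a nuclear preparation. Much of the plasmid seems to sit in the cytoplasm without being edited, and boiling whole embryos puts all those intact copies into your PCR. They can hide the indels made in nuclei, however thoroughly you rinse. Your tube digests cannot settle the choice either, as they predict embryo editing poorly.

Start by placing 10 pg of plasmid in the cell at the one-cell stage. With another needle, so that nothing is cut beforehand, put about 3 fmol of Cas9 ribonucleoprotein in the yolk. That is double what you would use to compare guides against zebrafish genes.

The next day, at 24 hours, work on ice with the centrifuge at 4°C:

1. Remove the chorions from 20 embryos per guide. Give them three 1 mL rinses in 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine.
2. Break them up with a micropestle in 20 µL of this solution. After 8 minutes at 10,000 × g, draw off and store the liquid.
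3. Mix the pellet into 200 µL of fresh solution and pipette 200 µL of 1 M sucrose in PBS beneath it. Give it 8 minutes at 5,000 × g, keep the pellet, and perform this step once more. These spins matter most, because they clear away residual cytoplasm.

Make the nuclei up to 400 µL in 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Digest for 2–3 hours at 55°C, flicking occasionally, and finish with 10 minutes at 95°C. Put 3 µL into a 30 µL PCR with vector primers spanning about 600 bp, then analyze the Sanger traces with TIDE.

This assay has had little validation, so borrow a reliable zebrafish guide and clone its target as a control. The plasmid should show somewhat fewer indels than the chromosome. If it shows none, suspect carryover or underdosing, and compare the stored liquid with the nuclei. Should every candidate saturate, reduce the dose. You will obtain a relative ranking, which still needs confirming in cichlids.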